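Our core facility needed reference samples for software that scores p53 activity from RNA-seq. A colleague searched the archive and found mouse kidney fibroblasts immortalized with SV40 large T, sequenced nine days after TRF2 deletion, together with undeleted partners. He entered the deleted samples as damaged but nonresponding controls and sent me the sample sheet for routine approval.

I asked him to withdraw that label, because these samples are likely to be positive. Large T leaves the p53 gene in place, and fibroblasts carrying it can still switch on p53 targets and arrest under prolonged telomere damage. His benchmark could penalize the software for being right. He should compare deleted with undeleted samples for Hallmark p53 enrichment and check Cdkn1a, Mdm2 and Gdf15 independently by qPCR, expecting increases. For a true negative reference, he should use cells with verified genetic loss of Trp53.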